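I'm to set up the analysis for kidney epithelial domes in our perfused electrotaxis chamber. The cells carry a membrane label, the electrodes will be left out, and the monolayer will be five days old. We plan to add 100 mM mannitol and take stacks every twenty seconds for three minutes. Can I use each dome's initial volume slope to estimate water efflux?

I'd be reading flow from the size of a compartment anchored in a motile sheet, which can mislead if the stimulus also sets the sheet moving. A DC field does that in this very chamber. The monolayer migrates, probably damaging the rims, and domes deflate that would inflate if migration were stalled by partial PI3K inhibition.

But electrotaxis needs a field, and without electrodes we aren't applying one. Our stimulus is a brief osmotic step, which draws water out directly, so I have no reason to add an inhibitor. I'll segment each lumen, fit the early linear part of its volume curve, subtract the baseline slope and divide by the dome's surface area.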